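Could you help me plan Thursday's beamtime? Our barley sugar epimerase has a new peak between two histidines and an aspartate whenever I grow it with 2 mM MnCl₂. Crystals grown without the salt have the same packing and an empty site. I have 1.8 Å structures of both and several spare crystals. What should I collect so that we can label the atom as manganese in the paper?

Measure the site across zinc's edge as well as manganese's. Stray zinc can dominate even a site that requires MnCl₂, and a half-zinc site still jumps roughly threefold at the manganese edge.

Record an emission spectrum at 12 keV. On one crystal, collect low-dose anomalous data at 6.50, 6.60, 9.60 and 9.70 keV, adding a pair for any other metal detected. Using common phases and resolution, calculate f″(S) × site peak / mean sulfur peak, taking f″(S) as 0.8 near manganese's edge and 0.4 near zinc's. Jumps at both edges mean a mixture. Write "manganese" only if adequate data show no competitor's jump.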